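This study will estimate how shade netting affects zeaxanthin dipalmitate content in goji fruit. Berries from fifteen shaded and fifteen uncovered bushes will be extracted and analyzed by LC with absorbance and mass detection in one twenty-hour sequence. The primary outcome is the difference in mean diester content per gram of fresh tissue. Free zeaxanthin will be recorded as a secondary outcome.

Vials will be held at 20 °C, and oxidation will be controlled with 0.1–0.2% butylated hydroxytoluene at extraction. We will avoid customary tray cooling because it can depress the diester signal by a third or more within six hours, which could swamp any shading effect. Dried residues will be reconstituted just before analysis in one part MTBE and then two parts ethanol, although this solvent does not make cooling safe.

The presumed mechanism, crystallization, is unconfirmed, and losses may depend on the matrix. We will therefore first inject the most concentrated extract hourly from zero to twenty hours. Linear regression of area on time will give each analyte's percent hourly drift as 100 × slope / intercept.

A diester decline in both detectors with steady free zeaxanthin will prompt warming to room temperature, mixing, and reinjection. If the signal recovers, we will dilute the extracts and repeat the check.

Only after drift is resolved will we set separate trend and precision limits from replicate injections. Samples will then run in randomized order, and we will report the treatment difference with its 95% confidence interval.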